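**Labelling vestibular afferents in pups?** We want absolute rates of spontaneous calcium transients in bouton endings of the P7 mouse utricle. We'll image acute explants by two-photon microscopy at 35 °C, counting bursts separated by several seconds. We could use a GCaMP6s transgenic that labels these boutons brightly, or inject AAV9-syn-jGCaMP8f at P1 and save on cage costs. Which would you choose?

**Best answer.** Most people would worry that GCaMP6s is too slow, but it can resolve bursts that are several seconds apart.

Think instead about the size of the thing you're counting from. A small volume holds few reporter molecules, and if their concentration is low too, random variation in photon arrival can swamp a real response. Lesser events then drop out of the record, so a change of labelling method can masquerade as a change in activity.

You know that your transgenic boutons are bright. You don't know what six days of viral expression will give. In cochlear afferent terminals of live pups this age, neonatal delivery of that vector produces about tenfold fewer detected transients than transgenic GCaMP6, probably because low expression hides the small ones. The utricle may take up virus differently, and explant optics may be kinder, so for your preparation this is only a suspicion. If it holds, you'll underestimate the rates and class working boutons as silent.

I'd use the transgenic, since ample indicator is a better foundation for baseline rates than a more recent design. If cage costs make the virus attractive for later work, validate it first. Image both preparations at the same age, power and temperature for at least five minutes per field, apply one peak criterion, and plot each bouton's rate against its baseline brightness and noise. An adequate viral label should give rates comparable to the transgenic's, with no falling off among dim boutons. Until it does, take your absolute rates from the transgenic line.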